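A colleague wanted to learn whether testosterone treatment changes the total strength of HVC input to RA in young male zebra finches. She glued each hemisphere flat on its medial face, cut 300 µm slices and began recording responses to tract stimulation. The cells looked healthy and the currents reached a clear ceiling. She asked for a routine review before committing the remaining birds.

The mounting needs attention before she continues. A response ceiling shows that she has recruited the available fibers, but says nothing about those the blade removed. Although HVC and RA are about equally distant from the midline, the connecting axons can pass out of a straight parasagittal slab. Her totals are therefore probably low, and unequal losses between groups could resemble a hormone effect.

She should use a platform sloping at about 26°, placing the hemisphere dorsal side down. I take this to mean that the medial face rests on the slope with the dorsal edge lowest. She should then select the slice richest in RA and incoming fibers, stimulate about 1 mm dorsal to RA, and accept a maximum only if a threefold stronger stimulus adds nothing.

The benefit has not been well quantified, so she should first compare both mountings within untreated birds. Bigger maxima alongside unchanged single-fiber currents would favor the slope. Otherwise, she should verify its direction and explore neighboring angles. Both groups must then share one geometry, without pooling recordings across planes.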